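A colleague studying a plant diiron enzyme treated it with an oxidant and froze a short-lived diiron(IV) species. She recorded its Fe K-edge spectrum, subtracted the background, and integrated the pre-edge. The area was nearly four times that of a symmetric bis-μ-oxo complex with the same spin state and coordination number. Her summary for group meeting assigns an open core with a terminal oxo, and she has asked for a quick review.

The area establishes only that at least one iron is far from centrosymmetric. Unequal bridge bonds can roughly quadruple a closed core's calculated area, reaching open-core values with no terminal oxo. Before assigning topology, she should measure the Fe–Fe distance by EXAFS and record a Mössbauer spectrum. A separation near 2.8–3.0 Å favors a closed core, whereas 3.2 Å or more, together with similar irons, supports an open one. Computing more areas cannot replace either measurement. These guide values rest on limited modeling, so she should recalculate them for her site.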